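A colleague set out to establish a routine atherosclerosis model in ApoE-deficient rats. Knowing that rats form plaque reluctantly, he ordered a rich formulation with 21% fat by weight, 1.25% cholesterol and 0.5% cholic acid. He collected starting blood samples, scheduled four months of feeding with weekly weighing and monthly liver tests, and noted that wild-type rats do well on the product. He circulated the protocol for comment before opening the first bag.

The bag should stay closed. This formulation is capable of killing a whole ApoE-deficient cohort in under two weeks. Poor lipoprotein clearance probably produces acute lipid overload, with pulmonary edema the apparent cause of death. Healthy wild types offer no reassurance, and deaths can come too abruptly for weights or liver tests to help. A gradual introduction is not a proven safeguard either. I recommend five revisions.

First, consider using only chow. These rats are hypercholesterolemic on it and have mild root lesions at six months old, though the opened aorta shows no obvious plaque.

Second, if that is insufficient, select a Paigen diet with 15% fat or a Western diet without cholate, treating both as unproven.

Third, feed the candidate to a few deficient rats for no less than four weeks while the remainder eat chow. From day one, assess respiration and activity at least twice a day. Assay lipids at the start, at about five days and weekly. Stop the diet if they continue rising sharply, and euthanize any animal breathing with effort. Later deaths remain possible after a clean pilot.

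Fourth, promptly examine the lungs, right ventricle, aorta and kidneys of any casualty. Use Oil Red O on frozen tissue, since paraffin processing removes fat. Reject the diet if there is edema or embolism.

Fifth, retain chow groups for every genotype and make the aortic root the primary endpoint. Collect ten sections through the valve, roughly 180 µm apart, and take each rat's mean of 100 × stained plaque area / root area. Comparison with chow-fed deficient rats shows whether the diet adds disease.

My concern rests on limited evidence in male Sprague Dawley rats, and findings elsewhere are inconsistent. Fat is the suspected ingredient, but no safe level is known. He should use the pilot to learn what his own line tolerates.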